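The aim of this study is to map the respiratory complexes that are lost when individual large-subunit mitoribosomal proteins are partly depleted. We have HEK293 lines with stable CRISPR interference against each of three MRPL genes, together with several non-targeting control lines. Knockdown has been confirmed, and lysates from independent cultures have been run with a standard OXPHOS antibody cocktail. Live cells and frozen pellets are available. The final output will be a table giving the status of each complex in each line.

Steady-state MT-CO2 can remain normal in cells whose mitoribosomal defect has made complex IV deficient. Scoring the cocktail alone could therefore misclassify a combined defect as isolated complex I loss.

**Primary measurements.** Every line will undergo respiratory chain enzyme assays and a COX4 blot, regardless of its MT-CO2 result. COX4 will have a separate membrane because, at about 17 kDa, it lies near NDUFB8. Signals will be normalized to total protein and never to COX4.

**Proteomics.** Where resources permit, we will calculate log2(knockdown/control mean) for every subunit in whole-cell extracts. Values will be plotted by complex and by mitoribosomal subunit to detect collective shifts, including modest complex III loss. We expect complex II to be preserved, while the small ribosomal subunit may decline with the large one.

**Classification.** Complex IV will be entered as follows.

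- It is "deficient" when activity falls below the laboratory's reference range for these cells.
- It is "reduced in abundance" when either marker or the subunit group reproducibly falls below the control range.
- It is "unaffected" only when activity and several subunits are normal.
- It is "undetermined" when normal MT-CO2 is the sole evidence.

**Confirmation.** Knockdown and control lines will each receive guide-insensitive wild-type cDNA or empty vector. Knockdown/control ratios will be computed within each vector, and deficits will be attributed to the target if only the cDNA improves them. Because rescue may be partial, respirometry will include uncoupled maximal respiration and spare capacity.

**Interpretation.** Unchanged MT-CO2 will not be taken to mean that a gene is dispensable or its depletion mild. Any claim about translation will require pulse labeling. The basis for these precautions is limited and comes from patient fibroblasts, so we will plot each marker against activity without assuming that COX4 performs better. Conclusions will not be extended to heart or muscle, where defects may be stronger.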